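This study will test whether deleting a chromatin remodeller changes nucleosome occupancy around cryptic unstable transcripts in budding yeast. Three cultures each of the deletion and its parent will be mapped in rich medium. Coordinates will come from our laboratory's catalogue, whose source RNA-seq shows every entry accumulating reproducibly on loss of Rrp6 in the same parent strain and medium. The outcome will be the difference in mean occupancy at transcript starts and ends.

Catalogue averages can mislead when some entries fail the test that defines the class. In the S288c array catalogue, for example, a minority unrecovered by rrp6Δ RNA-seq carries most of the 3′ dip, and such lists need retesting and splitting. Here, every entry already accumulates reproducibly in the relevant strain and medium, leaving no unstabilised subset to separate.

We will therefore average the complete catalogue in 500 bp windows around each end, produce one profile per culture, and compare the deletion with its parent using all entries.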